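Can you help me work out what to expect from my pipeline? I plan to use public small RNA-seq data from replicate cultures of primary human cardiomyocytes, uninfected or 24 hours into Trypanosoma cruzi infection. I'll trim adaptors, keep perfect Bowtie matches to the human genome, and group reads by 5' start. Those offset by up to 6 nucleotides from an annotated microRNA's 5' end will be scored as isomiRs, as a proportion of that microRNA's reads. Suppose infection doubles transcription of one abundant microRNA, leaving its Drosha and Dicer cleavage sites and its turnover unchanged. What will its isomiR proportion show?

I'll follow the microRNA from its gene to the final fraction. Doubling transcription supplies twice as much primary transcript. Drosha and Dicer cut at the same sites, so canonical and shifted 5' ends emerge in the same ratio. Each then loads into Argonaute and decays as before. The mature pool may not have fully doubled by 24 hours, but both forms are rising. If their half-lives differ greatly, the shorter-lived form would approach its new level sooner, though I would expect only a small, temporary effect for a typical microRNA.

Next come extraction, ligation and alignment. Ligases favour some ends, and perfect matching leaves behind most reads with untemplated 3' tails. Those losses can bias the absolute proportion, but each sequence should suffer the same loss in both conditions. Grouping by 5' start then keeps templated 3' variants together, and sequencing depth cancels when I divide by that microRNA's total reads.

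Could the shifted reads really be debris, including parasite RNA? A foreign fragment would have to match the human sequence perfectly and start within six nucleotides of this particular 5' end. That is very unlikely at microRNA length, and T. cruzi has no canonical microRNAs to supply close relatives. Fragments of the microRNA or its precursor could qualify, but with unchanged turnover they should scale with its production. To move the fraction, infection would have to add fragments in numbers comparable to the real isomiR reads. For an abundant, Argonaute-protected microRNA, I see no reason to expect that.

I therefore expect the isomiR proportion to be essentially the same in infected and uninfected cells. Canonical and isomiR normalized counts should both rise, by up to about twofold. For illustration, 100 shifted reads out of 1,000 would become 200 out of 2,000, remaining at 10%.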